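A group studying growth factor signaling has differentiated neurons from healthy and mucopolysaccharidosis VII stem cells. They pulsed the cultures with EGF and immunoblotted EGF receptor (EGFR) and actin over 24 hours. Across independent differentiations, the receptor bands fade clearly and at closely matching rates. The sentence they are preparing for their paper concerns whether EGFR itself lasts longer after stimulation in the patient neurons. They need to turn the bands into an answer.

Band intensity reflects receptor abundance multiplied by loading. Dividing by actin removes loading, and dividing by baseline removes starting abundance. Thus, percent remaining equals 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline).

This quantity misleads when it stands for receptor degradation generally, or for a treatment's overall benefit, because diseased neurons can clear EGFR while retaining receptors that enter by other routes. Here the claim concerns EGFR itself, measured in the relevant cells. No second receptor is needed. Compare the curves as usual and report that EGFR degradation is preserved.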